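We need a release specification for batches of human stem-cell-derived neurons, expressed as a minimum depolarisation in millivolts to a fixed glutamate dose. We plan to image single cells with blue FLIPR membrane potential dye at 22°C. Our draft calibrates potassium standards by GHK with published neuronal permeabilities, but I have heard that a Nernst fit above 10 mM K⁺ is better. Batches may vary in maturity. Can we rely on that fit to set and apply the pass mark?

GHK with published permeabilities is the conventional choice, but any mismatch with your cells goes straight into the pass mark. In some HEK cultures it removes a third to a half of the voltage change. A similar error in your neurons would make a true 30 mV response read as 15–20 mV, and could fail a good batch.

The Nernst fit is accurate to around 10% in those HEK cultures. Hippocampal, retinal ganglion and dorsal root ganglion cultures also give the expected slope. That is indirect support, so I would regard it as promising for your neurons and anchor the specification electrically. It requires potassium to dominate the potential, which might vary with maturity.

1. For every batch, step from 4.5 mM K⁺ to 15, 30, 60 and 120 mM. Remove equivalent Na⁺ and maintain the dye and quencher concentrations.
2. Collect background-corrected fluorescence at baseline, F0, and at each plateau, F, about 30 seconds in.
3. Fit ln(F/F0) = a + |z| ln(K/4.5) to the four steps. The intercept accommodates departure from Nernst near rest.
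4. Require a straight line with the apparent charge, |z|, near 0.6–0.7, since voltage clamp gives about 0.7. At 1 or more, you could well be understating responses. Well below 0.6, you may be overstating them at least twofold and passing weak batches.
5. Express the glutamate response as ΔV = (25.4 mV/|z|) × ln(F/F0).
6. While establishing the assay, record potassium and glutamate responses by current clamp in batches spanning your maturity range, and compare them with the dye values.

Write two criteria into the specification, with calibration validity assessed before response size. Set the millivolt threshold from electrically confirmed good batches, and hold any later batch with a curved plot or an out-of-range slope for patching before you decide on its release.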